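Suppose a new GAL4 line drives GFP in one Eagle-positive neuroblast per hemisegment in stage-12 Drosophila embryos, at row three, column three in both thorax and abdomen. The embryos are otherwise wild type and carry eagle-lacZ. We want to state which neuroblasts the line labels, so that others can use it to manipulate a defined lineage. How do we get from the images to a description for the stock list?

The image records a position, and what occupies that position depends on the segment. An abdominal hemisegment has four Eagle-positive neuroblasts, with NB3-3 at row three, column three. A thoracic hemisegment has five, with the extra one at that spot and NB3-3 one place lateral. It follows that GFP at a constant position can mark two different stem cells.

We therefore need a marker that differs between them. Eagle is shared, but Msh is present in the extra cell and absent from NB3-3. Co-stain for GFP, the reporter, Msh and Deadpan. Discount NB6-4 and NB7-3 at the rear, and the remaining Eagle-positive, Msh-negative neuroblast is NB3-3. Its immediately medial, Msh-positive thoracic neighbour is the extra cell. If the GFP cell has Msh in T3 but not in A1 of the same embryo, the line labels different neuroblasts in the two regions.

Is this sure to work? You can rely on it in the wild-type thorax and typical abdominal segments at stage 12. The pattern is not established for head or terminal segments. Name the labelled cells separately for thorax and abdomen, and put their markers in the stock description.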